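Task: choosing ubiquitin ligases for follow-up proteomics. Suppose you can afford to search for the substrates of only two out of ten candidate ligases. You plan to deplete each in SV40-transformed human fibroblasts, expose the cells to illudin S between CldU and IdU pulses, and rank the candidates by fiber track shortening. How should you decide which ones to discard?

**Likely problem:** Real hits may rank with the negatives if IdU goes on straight after the drug. In at least one such fibroblast line, even PCNA-K164R cells, which are defective in damage tolerance, show little shortening then. Their tracks are significantly shortened 3 h after washout, when wild-type tracks are not.

**Fix:** Pulse with 25 µM CldU for 30 min and treat with 50 ng/ml illudin S for 1 h. Wash, leave the cells in drug-free medium for 3 h, and only then pulse with 250 µM IdU for 30 min. Four hours pass without label, so measure the colors without demanding a junction. Divide each sample's IdU/CldU length ratio by its vehicle ratio, and compare with control-depleted wild-type cells.

**Check:** Include RFWD3 or Polκ depletion, both of which give shortening on this schedule in that line. BRCA1 and RAD51 depletion give none and cannot serve as positive controls.

**Decision:** Discard nothing on the strength of an immediate label. Choose the two ligases from a delayed-label run in which the positive control shortens.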